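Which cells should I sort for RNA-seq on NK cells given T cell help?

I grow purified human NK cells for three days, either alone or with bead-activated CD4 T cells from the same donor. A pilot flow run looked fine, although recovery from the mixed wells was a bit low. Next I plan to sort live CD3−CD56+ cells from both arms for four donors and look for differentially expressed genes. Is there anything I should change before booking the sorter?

Change the sort gate. NK cells can pick up CD3 while touching activated T cells, and they may stain dimly for CD4 too. A CD3-negative gate can discard anywhere from several percent to over a third of them. These are probably cells that received help, so your fold changes could shrink.

Load the NK cells in both arms with CFSE before culture, and keep T-only wells. At harvest, pipette with EDTA to separate conjugates. Gate live singlets, take CFSE-positive cells including divided ones, and confirm CD56 with NKp46 or CD16. Look at CD3 and CD4 last, keeping negative and dim cells and rejecting those as bright as the T cells in that well. Avoid magnetic CD3 depletion, which may remove the same NK cells.

Aim for at least 95–98% purity by label or NK markers, with under about 0.5% T cells or conjugates.

The effect on expression is reasoned and has not been established, so sort a CD3-dim fraction separately once. Check that it contains single cells, with little CD5, CD4 or CD40LG RNA compared with sorted T cells.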